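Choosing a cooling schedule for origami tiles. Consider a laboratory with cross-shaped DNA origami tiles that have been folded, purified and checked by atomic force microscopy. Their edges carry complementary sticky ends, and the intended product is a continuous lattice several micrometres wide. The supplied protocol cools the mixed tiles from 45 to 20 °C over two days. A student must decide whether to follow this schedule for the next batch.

The value of a long anneal depends on the product. When the aim is separate origami monomers, a multi-day ramp can be counterproductive. Folding may finish within a few hours in a narrow temperature window, after which continued warmth appears mainly to let finished objects associate. In that case one finds the window by time-resolved light scattering, anneals there alone and cools quickly.

Here the product is a lattice, and association between finished tiles is the very reaction being run. There is no monomer yield to protect. Slow cooling lets relatively few nuclei form and keeps sticky-end contacts reversible for long enough that misplaced tiles can leave and bind again correctly. Rapid cooling would tend to give small, poorly ordered patches.

The student should therefore follow the two-day schedule. The starting temperature should stay at the specified 45 °C, since heating to a denaturing temperature would undo the tiles themselves. The product is then deposited gently on mica and judged by atomic force microscopy, with attention to domain size and defects.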